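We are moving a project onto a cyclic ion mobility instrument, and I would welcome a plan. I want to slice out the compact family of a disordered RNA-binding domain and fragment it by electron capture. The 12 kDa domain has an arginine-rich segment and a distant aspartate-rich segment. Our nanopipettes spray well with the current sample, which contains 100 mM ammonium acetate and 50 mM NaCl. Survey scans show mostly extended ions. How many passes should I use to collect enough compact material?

Change the solution before tuning the passes. Extra passes separate ions better, but they cannot supply compact conformers that were scarce before spraying. Your buffer probably screens the attraction between the arginine and aspartate segments, so the chain opens and emerges extended and more highly charged. That happens ahead of any analyser, and sodium adducts will not make up for it.

1. Calculate ionic strength as I = ½Σcᵢzᵢ², using every ion's concentration and charge. Yours is 150 mM, mostly from ammonium acetate.
2. Exchange into about 20 mM ammonium acetate with no NaCl, provided the domain stays soluble.
3. Record single-pass mobility for all charge states in both solutions, using matched emitters and gentle settings.
4. Scale each cross section distribution to unit area, weight it by its state's intensity share, and add them. Compare the compact fractions across replicates, since this behaviour is documented too narrowly to assume for every protein.
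5. Select a strong, low-charge ion with compact mobility, and use only as many passes as you need to separate it for fragmentation.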